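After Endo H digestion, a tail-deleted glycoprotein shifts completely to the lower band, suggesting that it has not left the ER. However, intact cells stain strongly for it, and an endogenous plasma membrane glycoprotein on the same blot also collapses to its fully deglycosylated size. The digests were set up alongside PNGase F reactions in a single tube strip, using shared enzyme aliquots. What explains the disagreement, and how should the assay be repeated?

The likeliest explanation is that PNGase F got into the Endo H reactions, through carryover, a contaminated aliquot or a tube mix-up. A mature plasma membrane glycoprotein should be largely Endo H resistant, so its collapse means this digest says nothing about ER retention. Your mutant may well reach the surface.

1. Open fresh Endo H and buffers, and use separate, labeled tubes with a new tip for every addition.
2. Denature about 20 micrograms of lysate per reaction in SDS and DTT, and set up mock, Endo H and PNGase F digests. Include the full-length protein.
3. Digest for an hour at 37°C, using pH 5.5 to 6 for Endo H, and pH 7.5 with 1% NP-40 for PNGase F, which SDS otherwise inhibits.
4. Run an extra reaction with the old Endo H, and probe for the endogenous control again.

If only the old aliquot collapses the control, it is contaminated. If neither does, the original setup was at fault. If both do, try another control and check for kifunensine treatment or a GnTI-deficient line, since either leaves surface glycans sensitive.

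Should the mutant remain sensitive while the control resists, a small surface pool could explain the staining. Biotinylate intact cells on ice and digest the streptavidin-bound fraction to examine that pool directly.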